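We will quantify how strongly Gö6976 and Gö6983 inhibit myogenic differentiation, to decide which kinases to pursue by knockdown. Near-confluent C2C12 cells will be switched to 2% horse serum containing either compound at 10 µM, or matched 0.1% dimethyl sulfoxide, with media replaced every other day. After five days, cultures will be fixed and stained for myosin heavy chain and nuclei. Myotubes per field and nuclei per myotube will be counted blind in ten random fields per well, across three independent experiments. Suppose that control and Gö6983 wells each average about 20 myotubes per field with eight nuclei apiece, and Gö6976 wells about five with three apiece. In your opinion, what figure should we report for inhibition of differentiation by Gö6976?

Let's multiply first. Myotube number falls 75% and nuclei per myotube fall 62.5%, but each captures only part of the loss. Together they give 160 versus 15 nuclei in myotubes per field, a 91% drop.

Myotube counting assumes healthy cultures of similar density, since fusion needs neighbours. Do we have those? At 10 µM, Gö6976 also inhibits checkpoint and survival kinases, so substantial cell loss over five days in low serum is plausible. Gö6983 has different off-targets and cannot reassure us. Suppose controls hold 500 nuclei per field, giving 32% fusion. With 500 treated nuclei we get 91% inhibition, but with 100 we get 53%, and sparseness could explain that remainder.

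We are also assuming that differentiated cells fuse. Myosin-positive cells that stay mononucleate have differentiated, yet our counts miss them.

We can therefore report about 90% fewer nuclei in myotubes per field, but no figure for inhibition of differentiation yet. From the same images, we should count total nuclei and the fractions in myosin-positive cells and in myotubes. If density holds, 91% stands for fusion, and the myosin-positive fraction gives us differentiation. If density falls, we should repeat at roughly 1 µM with a viability check before choosing knockdowns.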